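Dear student,

A hasty reader, seeing thermal, diffraction and infrared results agree, would declare a milled drug successfully packed into its carrier. Yet much of a fragile drug may be gone, probably damaged by the impacts. The depleted powder can satisfy all three instruments.

Likewise, several proteins released from the same tether might all seem to travel slowly through starved cells. Starvation may simply delay the untethering, which every measurement includes. In both examples, one fault can reach every witness, so counting witnesses is little help.

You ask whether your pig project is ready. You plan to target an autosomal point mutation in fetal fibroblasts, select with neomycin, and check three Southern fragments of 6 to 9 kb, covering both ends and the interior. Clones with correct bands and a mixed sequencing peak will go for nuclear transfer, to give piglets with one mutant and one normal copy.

Your bands, like the powder tests, leave quantity unmeasured, and their common tether is the short interval they inspect. Mouse targeting can duplicate a much longer region, preserving a normal copy beside the mutant. Should pig cells do likewise, you would approve a clone with two normal copies.

Please add a dosage measurement first, because those bands and that peak cannot prove replacement, and breeding homozygous pigs would answer too late. Run digital PCR on each clone alongside untargeted fibroblasts. Reject those with three copies at 2:1 normal to mutant, and send forward those with two at 1:1.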